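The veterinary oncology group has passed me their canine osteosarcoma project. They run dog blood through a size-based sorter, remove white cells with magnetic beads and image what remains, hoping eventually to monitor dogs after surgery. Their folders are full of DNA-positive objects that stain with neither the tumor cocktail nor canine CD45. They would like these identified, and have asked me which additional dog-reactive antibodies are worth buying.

I could blame poor canine reagents, but even perfect surface antibodies would miss a nucleus that has lost its cell. Bare nuclei can sort with the large fraction and slip past the beads. They may well be our biggest class, with erythroblasts much scarcer.

I will therefore buy fluorescent concanavalin A first, to label nuclear envelope glycans. Since it can also stick to cell surfaces, I will choose its threshold using intact dog cells and nuclei isolated from them, staining before fixation. I also need validated canine equivalents of CD45/CD16, glycophorin A and CD41.

Once tumor events are excluded, lectin signal without lineage signal scores as a bare nucleus, provided brightfield shows no cytoplasm. A lone leukocyte or erythroid signal assigns those classes, and megakaryocytes need continuous CD41 alone plus fitting morphology. I will report counts per milliliter and background shares, leaving other patterns unclassified.

In human blood this scheme can explain more than 90% of background, though evidence is slim. I cannot assume that for dogs, so I will measure coverage in both patients and healthy animals.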